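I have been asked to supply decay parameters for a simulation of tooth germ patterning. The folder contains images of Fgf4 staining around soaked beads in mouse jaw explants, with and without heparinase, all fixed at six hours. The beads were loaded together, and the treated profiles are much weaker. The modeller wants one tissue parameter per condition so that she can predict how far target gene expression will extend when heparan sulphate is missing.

Her predictions will inherit whatever I call a tissue property. If I assume equal sources and the treated beads ran down, I will encode lost supply as short range, even though the protein may initially have spread well.

So I will start with the beads, measuring just inside each rim at a common unsaturated exposure and subtracting blank-bead background. I will also request parallel fixations at one, two and four hours, then compare rim signals by treatment and time, with confidence intervals. I know of this problem only for Fgf8 in forebrain, so I cannot borrow a safe window.

At times when the rims match, I will extract background-subtracted 10 µm ring profiles on a shared scale, calculate areas, and choose exponential or power-law fits from the residuals. She can have those slopes, labelled as steady-state values only if successive profiles agree.

Dividing by six-hour bead intensity would ignore the earlier output. If the beads are depleted and no earlier samples can be made, I must tell her that these images cannot isolate her tissue parameter.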